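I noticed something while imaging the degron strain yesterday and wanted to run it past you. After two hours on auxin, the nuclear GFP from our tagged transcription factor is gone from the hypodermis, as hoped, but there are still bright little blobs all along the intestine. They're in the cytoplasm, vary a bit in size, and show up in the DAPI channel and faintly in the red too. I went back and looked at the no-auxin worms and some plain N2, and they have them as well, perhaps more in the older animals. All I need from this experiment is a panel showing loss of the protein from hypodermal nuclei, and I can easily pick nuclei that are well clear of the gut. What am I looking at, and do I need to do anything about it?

Those are almost certainly gut granules, the autofluorescent lysosome-related organelles of the intestine. They show up in several channels and tend to brighten with age, and seeing them in N2 tells you they aren't your tagged protein.

You don't need to do anything about them. Pick hypodermal nuclei clear of the gut, and image treated and untreated worms of the same stage with identical exposure and display settings. Set the exposure on the untreated nuclei, even if the gut saturates, and take a matching DIC image to show where the nuclei are once the GFP has gone.

If any granules end up in the panel, mark them with an asterisk and label them as intestinal autofluorescence in the legend.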